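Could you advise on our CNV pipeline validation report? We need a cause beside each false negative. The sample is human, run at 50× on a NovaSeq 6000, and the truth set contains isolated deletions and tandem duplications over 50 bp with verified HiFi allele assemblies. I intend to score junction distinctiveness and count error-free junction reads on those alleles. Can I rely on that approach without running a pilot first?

Yes, because your species, instrument and variants are the kind it is established for. Keep both measurements, as most duplications without split-read support have distinguishable junctions that few correct reads cross.

For each allele, find what proportion of read-length breakpoint windows align better with the variant present. Then map your reads to it with BWA-MEM and count exact breakpoint crossings, using supported calls as the baseline.

Annotate proportions under 0.3 as limited by read length. From 0.5 upward, scarce exact reads mean reconfirming the allele and recording insufficient clean coverage. If exact reads are plentiful there, review your aligner and caller cutoffs.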